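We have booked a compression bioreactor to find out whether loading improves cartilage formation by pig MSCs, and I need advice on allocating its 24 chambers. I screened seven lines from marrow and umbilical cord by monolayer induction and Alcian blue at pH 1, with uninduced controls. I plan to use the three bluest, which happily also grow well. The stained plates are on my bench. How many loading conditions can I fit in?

Three lines, loaded or unloaded, with four constructs each will fill it. First make sure those lines deposit matrix, or you may have little cartilage for loading to improve. Poor lines can match good ones in blueness through dye inside their cells, and good growth offers no reassurance.

1. Code the wells of all seven lines and image them at 10× and 20× in brightfield and phase contrast, before extracting anything.
2. Record fields as unstained, intracellular, extracellular or mixed. Count blue as matrix only where it lies outside cell outlines. Clumps without matrix at their edges are unresolved.
3. Keep lines whose share of matrix-containing fields consistently exceeds that of their controls. Drop those with only blue cells, even your darkest.
4. Take up to three with the largest excess, noting their tissue and treating gaps within replicate variation as ties.
5. This ranking is unvalidated and borrowed from limited horse evidence, so run a 28-day static 3D pilot, ideally including one reject. Check safranin O, collagen II protein, collagen I and mineralisation before filling the chambers.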